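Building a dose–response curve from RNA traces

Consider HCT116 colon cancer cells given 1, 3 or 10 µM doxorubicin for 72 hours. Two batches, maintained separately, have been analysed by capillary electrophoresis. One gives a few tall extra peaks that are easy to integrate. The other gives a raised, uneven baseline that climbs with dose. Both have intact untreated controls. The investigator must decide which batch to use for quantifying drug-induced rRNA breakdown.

Ease of integration is a poor basis for this choice. A raised baseline is typical of clean cells responding to chemotherapy, and its dose dependence alongside intact controls argues against careless handling. The tall peaks need more scrutiny, because Mycoplasma can produce them in treated cells while leaving controls looking normal.

The deciding step is Mycoplasma PCR on both batches. Replace any positive batch, or cure and retest it, and repeat the treatment. Conversion of tall peaks to diffuse signal points to infection. Only peaks that persist in clean cells justify work on specific cleavage, such as that occurring in apoptosis. The infection effect has not been established for every line.

Build the curve from clean cultures using this ratio:

RNA disruption index = total abnormal area / (28S area + 18S area).

Count the diffuse signal, hold integration boundaries constant, and normalize to matched controls. Select doses yielding over about 5 ng/µL RNA, and report any samples degraded beyond scoring. Before equating the curve with killing, check cell counts, drug-free regrowth and sub-G1 DNA.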